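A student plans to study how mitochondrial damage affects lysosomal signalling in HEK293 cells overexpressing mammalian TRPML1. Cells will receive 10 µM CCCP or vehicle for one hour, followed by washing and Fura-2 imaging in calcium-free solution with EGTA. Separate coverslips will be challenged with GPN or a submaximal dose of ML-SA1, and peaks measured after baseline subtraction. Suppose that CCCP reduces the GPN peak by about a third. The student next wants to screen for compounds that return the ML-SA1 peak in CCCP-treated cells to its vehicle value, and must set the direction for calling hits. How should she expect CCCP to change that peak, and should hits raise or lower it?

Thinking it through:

Does a smaller GPN peak mean a smaller ML-SA1 peak? Only if both mainly measure the amount of stored calcium. Is that true here? I doubt it. GPN acts independently of TRPML1, and its signal can involve pH changes and calcium from the endoplasmic reticulum. A submaximal ML-SA1 response depends heavily on how readily the channel opens.

Could CCCP change that readiness? Yes. Mitochondrial damage can generate reactive oxygen species, and oxidants activate mammalian TRPML1. A sensitised channel should respond more strongly to a partial agonist dose. It could also leak calcium during the hour of treatment. So a smaller GPN response is compatible with more active channels. Even with a third less calcium available, releasing just over half as much again as a fraction would give a larger peak. Depolarised mitochondria also take up less calcium, which could add to the cytosolic signal.

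What pushes the other way? CCCP is a protonophore and can weaken lysosomal acidity, which may reduce both storage and channel activity. Washing should ease that, while oxidative changes may last longer. The remaining GPN response also argues against empty stores. Could calcium enter through overexpressed channels at the surface? EGTA makes that small. Could a raised baseline fool her? Subtraction removes the offset, though it cannot reveal a change in channel sensitivity.

On balance, I expect CCCP to increase the ML-SA1 peak despite the smaller GPN peak. Hits should then lower it toward the vehicle value. I am only moderately confident, because sensitisation has to outweigh the loss of calcium and acidity.

Before fixing that direction, she should compare CCCP and vehicle at the exact ML-SA1 dose and wash time of the screen. She should also retest hits in cells without CCCP, since a plain channel blocker or a compound that drains the store would lower the peak too.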